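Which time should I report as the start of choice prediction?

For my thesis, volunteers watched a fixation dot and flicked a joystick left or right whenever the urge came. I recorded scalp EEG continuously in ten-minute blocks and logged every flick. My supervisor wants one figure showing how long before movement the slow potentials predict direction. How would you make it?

Slow signals remember their state. Whatever distinguishes left from right at the flick will thus remain visible some way back, even if such states usually come and go without movement. Aligning to flicks hides those uneventful occasions and can produce a long accuracy ramp whose length just reflects relaxation time.

Build your figure from windows placed at regular times through all the waiting, each containing only past EEG. Label them left, right or nothing within several horizons. Without rebalancing the test blocks, plot the held-out reduction in log loss over a no-EEG model against horizon, separately for direction and timing. Report where direction shows a gain. Don't regroup by time before the flick, or the bias returns.

If you add an aligned panel, shuffled labels are an inadequate baseline, since those epochs truly differ. Fit and simulate your EEG's state transitions, release flicks from direction-associated states through an independent gate at the real flick rate, and overlay the resulting decoding curve. A match makes your ramp inconclusive, though real prediction may exist. These steps derive from simple models, so check their stability across blocks.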